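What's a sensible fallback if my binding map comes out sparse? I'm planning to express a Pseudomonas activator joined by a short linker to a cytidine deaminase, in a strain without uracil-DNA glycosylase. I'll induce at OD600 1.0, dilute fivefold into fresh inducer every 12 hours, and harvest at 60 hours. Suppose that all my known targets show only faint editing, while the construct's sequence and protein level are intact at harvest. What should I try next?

People will suggest that the construct has broken, but intact sequence and protein would put that aside. Look instead at how long the altered cells must keep pace with their neighbours before you examine them. If an alteration is a burden, propagation leaves you mostly with cells that avoided it. Cloners see something similar when a phage-defence operon keeps coming back inactivated from a standard strain, possibly because cells with working copies fare badly.

In your cultures, the burden would lie in the chromosome. The fusion mutates promoters and genes, and a cell slowed by one edit drags all its harmless edits down with it. Every target can therefore fade together while the fusion remains perfectly good. You might take that for insufficient editing and extend the run, losing still more signal.

Try an earlier harvest first. Editing can peak around 24 hours and then diminish despite continued induction and mild dilutions, probably because edited cells are outgrown. The evidence for that timing is narrow, so locate your own optimum. Keep the same growth regime and save pellets at 12, 24, 36, 48 and 60 hours. Sanger sequence a few strong and weak known promoters, track the most edited base in each, and send the peak pellets for genome sequencing. If you can't manage a pilot, harvest at 24 hours.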